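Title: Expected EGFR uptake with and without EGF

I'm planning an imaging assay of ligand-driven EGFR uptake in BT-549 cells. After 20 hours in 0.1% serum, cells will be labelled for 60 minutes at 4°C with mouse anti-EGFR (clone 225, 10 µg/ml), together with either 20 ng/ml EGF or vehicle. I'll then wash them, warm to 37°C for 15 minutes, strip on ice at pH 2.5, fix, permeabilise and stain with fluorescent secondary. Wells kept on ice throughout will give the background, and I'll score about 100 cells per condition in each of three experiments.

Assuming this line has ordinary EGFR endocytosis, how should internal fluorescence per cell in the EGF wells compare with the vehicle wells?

The comparison depends on EGF occupying the receptors your antibody marks. Clone 225, the mouse parent of cetuximab, binds the ligand-binding surface of domain III and competes directly with EGF. At 10 µg/ml it is about 67 nM, against roughly 3 nM EGF. With both affinities around the nanomolar range and the antibody binding bivalently, it should take the great majority of receptors. Your wash then removes free EGF before warming. Any receptors that did capture EGF can internalise, but they carry no antibody and will be largely invisible.

The antibody could also drive some uptake itself by linking receptors. That is much slower than EGF-driven endocytosis and occurs in both arms, so over 15 minutes it should add only a modest shared baseline. It would be unlikely to hide a full EGF response if one were occurring.

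I therefore expect about the same internal fluorescence in EGF and vehicle wells, both low and somewhat above the ice control, even with entirely normal EGFR endocytosis. To see ligand-driven uptake, switch to an extracellular-domain antibody that does not compete with EGF, confirming that it leaves fluorescent EGF binding intact and comes off in your acid strip, and keep EGF present during warming. Alternatively, stimulate without antibody, chill, and measure the loss of surface EGFR, or fix and stain total EGFR to score its movement into endosomes.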